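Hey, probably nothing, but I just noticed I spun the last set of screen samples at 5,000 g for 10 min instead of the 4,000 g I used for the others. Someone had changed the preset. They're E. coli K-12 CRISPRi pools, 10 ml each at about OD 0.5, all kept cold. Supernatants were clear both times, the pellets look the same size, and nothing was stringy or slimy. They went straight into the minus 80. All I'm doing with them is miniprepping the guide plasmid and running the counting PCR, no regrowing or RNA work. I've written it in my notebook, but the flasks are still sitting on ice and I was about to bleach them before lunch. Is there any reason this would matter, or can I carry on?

Carry on and bleach the flasks. Both 4,000 and 5,000 g for 10 minutes are routine, gentle spins for E. coli, and the clear supernatants show that you collected essentially all the cells each time. The extra force won't damage the plasmid or shift guide proportions, so the counts will be comparable.

Miniprep them alongside the others as planned. Your notebook entry is all the follow-up this needs, so enjoy lunch.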